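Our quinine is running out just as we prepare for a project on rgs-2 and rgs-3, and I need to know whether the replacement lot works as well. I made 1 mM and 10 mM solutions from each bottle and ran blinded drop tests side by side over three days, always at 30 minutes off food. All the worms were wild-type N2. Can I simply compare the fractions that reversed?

Yes. Waiting time can reverse a comparison between RGS genotypes, because single mutants turn from defective to hypersensitive by about 30 minutes and the double takes 45 to 60. That comparison needs a series lasting at least an hour, with wild type at each point. Your groups are all N2 and equally food deprived, so one time is enough. At each dose, subtract the old lot's response fraction from the new lot's and calculate a confidence interval. Accept the replacement if the interval lies within the difference you can tolerate.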